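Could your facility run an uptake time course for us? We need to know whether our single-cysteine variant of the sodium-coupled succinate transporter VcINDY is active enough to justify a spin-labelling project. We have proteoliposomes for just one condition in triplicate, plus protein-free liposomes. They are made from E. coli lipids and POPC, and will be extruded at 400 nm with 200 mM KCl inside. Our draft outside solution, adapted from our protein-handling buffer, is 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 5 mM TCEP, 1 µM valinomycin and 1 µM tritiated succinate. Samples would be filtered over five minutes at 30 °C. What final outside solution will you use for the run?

With material for only one condition, a low signal needs to mean a poor transporter, so let us see whether anything in the solution could suppress a good one.

The salts balance osmotically, with 200 mM on each side. Sodium is strongly driven inward, and the twofold potassium gradient with valinomycin gives about 18 mV, negative inside. That helps a transporter carrying three sodium ions with each succinate dianion, and prevents opposing charge from accumulating. At pH 7.5 nearly all the succinate is in that form, and 1 µM is reasonable for a carrier with micromolar affinity.

That leaves the TCEP inherited from protein handling. It is a small molecule bearing three carboxylates, and at 5 mM it outnumbers succinate five thousand to one. VcINDY recognises its substrates largely through their carboxylates. TCEP is bulkier and may fit badly, but even binding a thousand times more weakly than succinate could remove well over half the uptake. I cannot say that it does inhibit, only that your single condition could not distinguish inhibition from a defective variant. Its acidity could be corrected by adjusting the pH, but competition would remain.

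What would we lose by leaving it out? The lone cysteine could oxidise, but air oxidation in clean buffer at this pH generally takes hours, and a disulfide requires a second cysteine within reach. Your assay lasts five minutes. The protein will also have to tolerate removal of reductant for spin labelling. The protection gained is therefore small, and I see no need to substitute another reducing agent.

We will use 20 mM Tris/HEPES at pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, with no TCEP. If the proteoliposomes were stored in TCEP, we will exchange them into reductant-free inside buffer before extrusion, and we will treat your protein-free liposomes identically for background subtraction. I am unsure how strongly TCEP would have interfered, but quite confident that this solution gives your variant a fair test.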